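Hydrochloric acid is supposed to unmask a protected phenol. I read that on very electron-rich rings it can also remove bromine or substitute chlorine, probably by reversing bromination. Switching to hydrogen bromide means that any exchange should restore the wanted compound.

Reverse transcriptase, meant to tag RNA ends for sequencing, can also generate lookalike tags containing its primer, possibly by copying that primer and changing templates. A bulky cap on the primer suppresses them. Both steps do unrequested chemistry, and both are fixed by changing an ingredient.

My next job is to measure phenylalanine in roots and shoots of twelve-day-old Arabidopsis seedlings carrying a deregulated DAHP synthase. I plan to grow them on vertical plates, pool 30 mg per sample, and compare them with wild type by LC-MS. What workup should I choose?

What could react unasked in my tubes? My counterpart to the fragile ring is arogenate, which accumulates in such plants. Ordinary partition with water turns about half into phenylalanine, so I would overstate the mutant's pool, and perhaps invent a difference between organs. The remedy is particular to arogenate, which survives at high pH.

I'll extract in 2:1 methanol:chloroform on ice and split the phases with extra chloroform and cold 1% 2-amino-2-methyl-1-propanol, pH 10. The freeze-dried upper phase goes into 80% methanol with 1 mM NaOH. That won't stop conversion within the spectrometer, so I'll also separate the pair by HILIC and integrate only the peak that coelutes with authentic phenylalanine.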